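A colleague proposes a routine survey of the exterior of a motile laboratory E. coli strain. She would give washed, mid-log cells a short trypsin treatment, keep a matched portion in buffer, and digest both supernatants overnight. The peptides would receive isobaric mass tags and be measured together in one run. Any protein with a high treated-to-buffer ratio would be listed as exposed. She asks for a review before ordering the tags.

Her ratio assumes that secreted proteins reach both channels equally. In live Salmonella enterica briefly treated with trypsin, they do not: FlgM and, in some strains, Sip proteins appear with trypsin and go undetected in the digested control. This is not established for E. coli, but if it holds, secreted proteins will score highly wherever they reside. She should build in a check, using these workable settings.

1. Split one washed culture into portions in 1 mL phosphate-buffered saline (PBS). Incubate for 15 minutes at 37°C with and without 2 µg trypsin.
2. Pellet the cells and pass the supernatants through 0.2 µm filters.
3. Mix 0.5 mL of each with 0.5 mL PBS and 2 µg fresh trypsin. Digest for 20 hours at 37°C.
4. Remove trypsin with a 10 kDa spin filter, then desalt, tag and measure the peptides.
5. Annotate hits as surface-anchored, secreted or cytoplasmic. Watch ribosomal proteins and elongation factor Tu for lysis.
6. Compare known secreted proteins, including FlgM, between channels. Similar signals permit the usual use of the control for those proteins. Absence from both says nothing until secretion by her strain is confirmed. Signal above background only with trypsin means the ratio cannot be trusted for location, and those proteins should be reported as showing protease-dependent recovery.

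"How much can I lean on that check," she asks, "and what if it gives me nothing?"

It can expose an unequal control, but it cannot repair one or explain it. A balanced result covers only the proteins compared. If no secreted proteins appear, she should look for them in concentrated culture medium to learn whether the strain secretes them. Meanwhile, she should order the tags and call candidates exposed only after an independent test, such as antibody staining of intact cells, agrees.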